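**Interpreting a missing signal**

A protein that enters isolated mitochondria poorly is easily blamed for having a weak targeting sequence. Yet precipitating it and unfolding it in urea, a treatment meant to speed entry, can lower import when the sequence is strong, probably by removing helper proteins acquired from the extract in which it was made.

Likewise, EDTA speeds NADPH production by cyanobacterial membranes by detaching part of ATP synthase, but it also detaches their light-collecting antennae. In dim light, the membranes then seem less capable than they are. In both cases, preparation creates a deficit that is charged to the sample.

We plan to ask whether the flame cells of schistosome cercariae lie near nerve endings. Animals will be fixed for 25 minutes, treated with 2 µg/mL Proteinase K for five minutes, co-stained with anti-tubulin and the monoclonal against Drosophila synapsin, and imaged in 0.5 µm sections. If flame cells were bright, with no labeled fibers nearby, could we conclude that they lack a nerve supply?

This conclusion rests on an absence seen after a destructive step. Such steps reach beyond their targets, and delicate components go first while sturdy ones remain to reassure us. Here the protease is meant to open the body covering, but, like urea or EDTA, it can take something the measurement needs. Neural antibody-binding sites correspond to the helpers and antennae, so we could miss nerves that are present. Unlike antennae, these sites cannot be added back.

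Proteinase K impairs synapsin staining in cercariae, probably by digesting the epitope. Even five minutes often abolishes neural tubulin labeling while sparing flame cells. Do not assume poor penetration and digest further. Prepare fresh animals to suit the more sensitive target:

1. Fix for 2 hours in 4% formaldehyde.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize for 20 minutes in 1% SDS in PBS, without protease.
4. Rinse, block and stain, then confirm that the cephalic neuropil and nerve cords are visible before scoring fibers near flame cells.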